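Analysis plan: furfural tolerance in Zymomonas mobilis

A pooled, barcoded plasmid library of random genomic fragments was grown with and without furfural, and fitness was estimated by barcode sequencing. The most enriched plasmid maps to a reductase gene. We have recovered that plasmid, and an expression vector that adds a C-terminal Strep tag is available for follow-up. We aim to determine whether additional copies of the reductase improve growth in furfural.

The natural first move is to retest the gene in the Strep vector and accept improved growth as confirmation. That result would be ambiguous. A fragment ending within the gene produces a protein with a vector-encoded extension, and a tag can imitate that alteration even when the normal enzyme gives no benefit.

We will therefore proceed as follows.

1. We will read both junctions of the enriched plasmid and locate the native start and stop codons. Any frame crossing into the backbone will be translated to its first stop. A nearly complete gene will be classed as a mutant allele.

2. The deciding construct will be the complete, untagged gene with its native flanking regulatory sequences in the library backbone. It will share a microplate and medium with the recovered plasmid, empty vector and any tagged version.

3. Comparable tolerance will count as support for a dosage effect. Failure will prompt tests of the rebuilt library variant and an unrelated extension, with identical flanks.

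How often such fusions explain hits is unknown, so each candidate will be judged on its own comparison.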